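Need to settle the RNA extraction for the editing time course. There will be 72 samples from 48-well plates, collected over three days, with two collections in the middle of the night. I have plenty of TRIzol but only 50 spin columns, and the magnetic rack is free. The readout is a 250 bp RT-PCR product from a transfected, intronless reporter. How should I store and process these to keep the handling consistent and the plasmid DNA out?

I'd lyse everything in TRIzol, freeze it, and extract after the last collection, followed by DNase in solution. Skip the columns, since splitting 72 samples between methods adds a needless variable.

At each time point, remove the medium, add 250 µL TRIzol per well in the hood, pipette to lyse, and transfer to prelabelled tubes at -80°C. The night collections then take minutes, and the lysates keep for months. Freeze the daytime samples too, and use a separate plate per time point to spare the remaining cells the fumes.

Extract in three batches of 24, with time points and conditions spread across batches. Add 50 µL chloroform, shake, and spin at 12,000 g for 15 minutes at 4°C. Take only 100 µL of the aqueous phase, staying well clear of the DNA at the interphase. Add 15 µg GlycoBlue so you can see the pellet, precipitate with 125 µL isopropanol, wash twice with 75% ethanol, and dissolve in 20 µL water.

Plasmid survives TRIzol extraction and will give an identical, unedited product that lowers your apparent editing. Treat up to 1 µg RNA with 2 units of TURBO DNase for 30 minutes at 37°C, then add another 2 units and repeat. Remove the enzyme with the DNA-free inactivation reagent or, if you have RNA-grade SPRI beads, a 1.8x cleanup on your rack. Beads are the better choice if you can use a multichannel. Reverse transcribe equal amounts, around 200 ng, using one master mix.

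Run a no-RT control for every sample. You want no band at your working cycle number, or a qPCR gap of at least seven cycles, which is under 1% DNA. If any fail, add a restriction enzyme that cuts within the amplicon before repeating the DNase. Try the whole workflow on two spare transfected wells first, harvested early, when plasmid carryover should be worst.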